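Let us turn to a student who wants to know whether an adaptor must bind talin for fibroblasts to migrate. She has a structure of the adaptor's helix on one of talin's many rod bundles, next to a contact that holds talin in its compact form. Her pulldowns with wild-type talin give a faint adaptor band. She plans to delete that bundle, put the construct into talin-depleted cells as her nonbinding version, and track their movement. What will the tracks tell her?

She should measure adaptor binding to the full-length deletion before tracking any cells. Her faint band may come from mostly closed talin with other sites hidden. Removing the bundle could expose enough of them that her supposed nonbinder binds more than wild-type, and she would read the migration data backwards. A destabilising substitution carries the same risk. This outcome is not assured, so have her compare recovery per captured bait in at least three experiments. For the migration test, she should mutate the adaptor's motif, confirm lost binding, and leave talin intact.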